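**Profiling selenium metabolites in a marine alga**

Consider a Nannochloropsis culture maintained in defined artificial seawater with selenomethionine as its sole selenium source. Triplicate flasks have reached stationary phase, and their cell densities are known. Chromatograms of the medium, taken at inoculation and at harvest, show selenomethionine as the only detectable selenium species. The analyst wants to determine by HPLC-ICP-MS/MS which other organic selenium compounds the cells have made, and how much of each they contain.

The choice of wash depends on what outside the cells could be confused with the analytes. When algae are grown on selenite, some binds to their surfaces, persists through saline rinses and is later assigned to the cell interior. Such cultures call for three centrifugal washes containing 25 mm phosphate, where mm means millimolar.

Here, no selenite was supplied, and none appeared in the medium. The compounds of interest are products of the cells' own metabolism. There is therefore no external selenite for phosphate to displace, and an ordinary isotonic wash is appropriate.

1. Prepare saline matched to the osmolality of the medium. For full-strength seawater, 0.6 M NaCl with 2.4 mM NaHCO₃ at pH 7.5 is suitable. Chill it on ice.
2. Take a measured volume from each flask, and multiply it by the cell density to obtain the number of cells harvested.
3. Centrifuge at 4 °C. A reasonable starting point is 5,700 × g for 20 minutes. Confirm that the cells have sedimented before removing the medium.
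4. Resuspend gently in cold saline, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid. Lengthen the spin if the supernatant stays green.
5. Repeat the wash twice to dilute the remaining medium. Count a small aliquot of the last suspension to correct for lost cells.
6. Freeze the final pellet at once in liquid nitrogen, and store it at −80 °C.
7. Extract the pellets alongside a procedural blank, and analyze them against standards.
8. For each compound, multiply the blank-corrected concentration by the extract volume and divide by the number of cells extracted.

Report the mean and spread across the three flasks. Check peak assignments by spiking with authentic standards where they exist, and treat identities based only on retention time as provisional.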